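A microbiologist who gets the same PCR bands twice might reasonably consider a Listeria isolate typed. But the pattern for serotype 1/2b also appears in other serotypes that have lost or gained marker genes. Repetition reproduces the mistake, whereas serology or genome comparison exposes it. Whenever different things share a signature, separating them takes a different kind of evidence.

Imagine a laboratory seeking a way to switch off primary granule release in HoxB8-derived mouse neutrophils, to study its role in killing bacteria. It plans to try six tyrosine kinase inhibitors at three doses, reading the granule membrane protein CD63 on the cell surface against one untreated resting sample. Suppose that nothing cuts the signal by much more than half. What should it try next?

Here too, one signature is trusted to identify its source, so anything sharing it swells the count. CD63 is the band pattern, and other vesicles that carry it are the mistyped strains, although the resemblance is purely logical. Escalating doses or buying more compounds could mean passing over an inhibitor that already works.

Limited evidence shows that these cells can retain half their stimulated CD63 while release of myeloperoxidase, an enzyme inside the granules, drops to baseline. The other vesicles are probably responsible, and the disagreement varies with the pathway blocked.

The next step is to retest the same compounds by myeloperoxidase ELISA on the culture fluid, excluding toxic doses because dead cells leak the enzyme. Each treatment needs an unstimulated partner, particularly as disturbed signaling can lower resting CD63. The laboratory should choose whichever compound best suppresses the enzyme's rise across at least three independent experiments.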